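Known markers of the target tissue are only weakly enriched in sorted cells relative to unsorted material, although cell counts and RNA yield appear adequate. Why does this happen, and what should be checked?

Usually the sorted fraction contains many unwanted cells, which contribute to counts and RNA yield just as well. I'd check these in order:

1. Reanalyse an aliquot. If purity is below about 90%, tighten singlet and viability gates, exclude autofluorescence using a negative control, and sort in purity mode.
2. Image the label in intact tissue at high gain, even in a standard imaging line, since a sorter collects labelled cells that the eye overlooks. Expression elsewhere or persistent GFP calls for finer dissection, a second marker or a different label.
3. Check starting abundance. A target supplying half the RNA can only enrich twofold.
4. Assay sorted supernatant for ambient RNA, and add washes if it's positive.
5. Compare intact and dissociated tissue. If digestion lowers the markers, make it shorter or colder.

Also measure markers of neighbouring tissues and any others that carry the label. Strong depletion of all of them suggests the sort worked, while an enriched lineage identifies your contaminant.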